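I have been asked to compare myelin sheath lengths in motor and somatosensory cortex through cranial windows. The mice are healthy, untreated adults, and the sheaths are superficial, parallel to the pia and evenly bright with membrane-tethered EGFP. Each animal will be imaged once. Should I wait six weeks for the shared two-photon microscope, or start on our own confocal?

Foreshortening in projections would be the usual worry, but these sheaths lie flat. What makes me pause is that I will take the end of a signal for the end of an object. That fails when injury leaves parts of the object too faint to register. After axon loss, for instance, sheaths can become bright pieces with dim bridges that two-photon detects and confocal can miss, so subtracting the gaps probably overstates loss.

That error requires faint stretches, however, and mine are uninjured sheaths, uniformly bright and close to the surface. Confocal shows these well, so neither region should come out falsely short, and waiting would gain me nothing. I will start on our confocal, trace each sheath from end to end, and compare the regions as usual.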